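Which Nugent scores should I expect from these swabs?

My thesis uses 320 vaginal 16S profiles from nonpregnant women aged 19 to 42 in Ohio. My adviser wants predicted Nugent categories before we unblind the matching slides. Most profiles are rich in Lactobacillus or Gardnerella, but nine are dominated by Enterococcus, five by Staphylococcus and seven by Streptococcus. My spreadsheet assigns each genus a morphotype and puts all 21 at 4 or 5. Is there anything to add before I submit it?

Change the fourteen Enterococcus and Staphylococcus predictions to 0–3. Your spreadsheet awards four points for having almost no Lactobacillus reads, but these communities most commonly score a category below that arithmetic. The cause is untested, although even one to four Lactobacillus-like rods per field give a total of 2 when other scored forms are absent.

Make the grouping reproducible by reconciling your taxon names with VALENCIA's and calculating Yue–Clayton similarity, Σpq / (Σp² + Σq² − Σpq), for sample proportions p against each centroid q. Choose the highest and inspect doubtful matches. The low prediction applies to IV-C2 and IV-C4. Streptococcus belongs to IV-C1, so list those seven separately as uncertain.

After unblinding, cross-tabulate subtype and score, reporting numbers of women alongside numbers of swabs, and use that table for future predictions. Some slides will probably score higher, as these rare subtypes support only a best guess. Review mismatches with rods and cocci tallied separately before assuming a laboratory error, and avoid calling low scorers healthy on that basis alone.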